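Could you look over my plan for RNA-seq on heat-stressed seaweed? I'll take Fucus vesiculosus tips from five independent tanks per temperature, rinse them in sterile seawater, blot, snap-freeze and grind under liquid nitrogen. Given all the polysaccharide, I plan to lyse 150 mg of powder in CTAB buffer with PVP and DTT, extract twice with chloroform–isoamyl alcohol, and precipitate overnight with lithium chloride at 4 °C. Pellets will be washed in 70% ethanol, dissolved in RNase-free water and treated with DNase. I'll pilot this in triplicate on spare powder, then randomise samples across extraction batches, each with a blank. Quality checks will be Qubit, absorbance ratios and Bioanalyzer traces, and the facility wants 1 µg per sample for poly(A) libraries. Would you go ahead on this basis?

The failure I would most want to exclude is RNA that passes every check and then makes poor libraries. Fucus contains alginate and sulphated fucans, which can travel with RNA and inhibit reverse transcriptase, and an extraction blank contains no seaweed to reveal them. However, your chemistry suits this problem. Standard high-salt CTAB buffer and two chloroform extractions remove much of the debris and associated polysaccharide, while lithium chloride leaves most remaining carbohydrate in solution. Heavy carryover usually shows as a gelatinous pellet, viscous solution or poor 260/230 ratio, and washing the poly(A) beads adds another purification before reverse transcription.

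Phlorotannins could also oxidise, bind RNA and reduce recovery, perhaps more so in stressed tissue. Grinding frozen and lysing with PVP and DTT address that directly. Comparing Qubit with absorbance will help expose contaminants inflating the apparent concentration, so I see no reason to add a column that would cost yield.

A subtler possibility is that heat-stressed samples degrade more, so poly(A) selection produces a 3′ bias that resembles differential expression. Your Bioanalyzer traces should reveal damage on that scale, although plastid ribosomal peaks can lower the automated score of intact RNA. Lithium chloride recovers small RNAs poorly, but these are not your target. Bacteria surviving the rinse will be largely excluded by poly(A) selection, and young tips generally carry few epiphytes. Rinsing and blotting are also too brief to plausibly erase an established heat response.

Finally, 1 µg from 150 mg requires about 7 µg per gram of tissue after DNase treatment. That seems attainable, and the pilot will test it before you commit valuable samples.

I would go ahead as planned. I am fairly confident, because the likely problems are either handled by the extraction or visible in checks you already have, and the remaining risk of hidden enzyme inhibition looks too small to justify changing the protocol.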